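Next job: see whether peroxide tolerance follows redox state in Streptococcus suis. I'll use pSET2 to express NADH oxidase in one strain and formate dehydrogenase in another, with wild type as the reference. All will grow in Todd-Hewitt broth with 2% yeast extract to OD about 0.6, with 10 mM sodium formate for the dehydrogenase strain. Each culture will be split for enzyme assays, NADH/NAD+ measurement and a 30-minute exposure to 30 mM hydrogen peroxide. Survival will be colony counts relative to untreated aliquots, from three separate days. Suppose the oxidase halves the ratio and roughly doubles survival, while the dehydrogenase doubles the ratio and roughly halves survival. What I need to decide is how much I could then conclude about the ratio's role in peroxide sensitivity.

Your reference differs from the engineered strains in carrying no plasmid, so I would first ask whether plasmid burden could change growth and hence tolerance. It could, but both engineered strains carry the same backbone, and their survival moves in opposite directions. A shared burden would push them the same way and cannot readily explain the roughly fourfold gap between them. Harvesting at the same OD also limits differences in growth phase, provided all three are still growing exponentially.

Formate deserves separate thought because only one strain receives it. To explain that arm, it would have to halve survival independently of the dehydrogenase. However, 10 mM is a modest amount of a normal streptococcal fermentation product, and with a pKa near 3.75, well under 1% is the membrane-permeant acid at the pH of this broth. Substantial growth inhibition is unlikely, and slower growth generally protects against peroxide, which is the opposite of what you would be seeing. Formate also cannot explain the oxidase result.

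The oxidase consumes oxygen as well as NADH, so some of its protection might come through another route. That would leave the dehydrogenase result needing a second explanation, though. Two different reactions moving the measured ratio in opposite directions, with survival following inversely, are more simply explained by their shared effect on redox state.

You could therefore reasonably conclude that the NADH/NAD+ balance contributes to peroxide sensitivity under these conditions, with a more reduced pool making cells more vulnerable. Empty-vector cultures with and without formate would tighten the comparison, but I would not expect them to overturn it. The result would not establish strict proportionality, distinguish the ratio from absolute NADH concentration, or identify the mechanism, such as NADH-driven iron reduction feeding Fenton chemistry.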